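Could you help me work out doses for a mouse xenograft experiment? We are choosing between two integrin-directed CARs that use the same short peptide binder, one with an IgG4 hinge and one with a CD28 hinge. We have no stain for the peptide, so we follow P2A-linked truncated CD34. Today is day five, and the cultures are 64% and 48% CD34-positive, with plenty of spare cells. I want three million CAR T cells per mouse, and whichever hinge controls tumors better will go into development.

Confirm that both cultures contain CAR protein before you commit any mice. Your doses would assume that a CD34-positive cell carries similar amounts of receptor in both groups. Yet the marker can accumulate while the CAR is nearly absent, even in just one of two close relatives, and you could discard a good hinge as a result. How often this happens is unknown, so check these exact constructs.

1. Today, wash and lyse about five million cells from each culture and from the donor's untransduced cells. Include a CAR known to express and marker-free versions if you have them.
2. Run equal amounts of protein on a reducing gel. Blot with an antibody against the cytoplasmic region of CD3ζ, starting near 0.2 µg/mL. Detect GAPDH using a different antibody species and fluorescence channel, since it can run close to small CARs.
3. Find endogenous CD3ζ near 16 kDa in every lane. The CAR is a heavier band that untransduced cells lack, at about 0.11 kDa per residue plus glycosylation. A far heavier band may be uncleaved CAR-CD34.
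4. From unsaturated bands, divide CAR signal by GAPDH signal, then by 0.64 or 0.48 as appropriate. This roughly compares expression per transduced cell and has no validated cutoff.

If expression is comparable, mix three parts of the 64% culture with one part untransduced cells. Both products are then 48% positive, and 6.25 million total cells supplies your dose. Recheck the percentages on injection day.

If expression differs substantially, tumor control will be a confounded comparison. If one CAR is faint or missing despite clear endogenous CD3ζ, postpone the animals, because a larger dose will not make the groups equivalent. Sequence that plasmid and test the CAR without the CD34 cassette. Should expression and function return, put both designs in that format, or verify another shared format, before dosing. Bear in mind that even a strong band does not prove surface display.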